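If I test an agent only against its absence, I can't separate its special action from what anything of its kind would do. Today's reading was about transporters in negatively charged vesicles. In low salt, uptake can require calcium even when the protein has no calcium sensor, probably because the membrane needs divalent ions. Magnesium works too, so it belongs in the control.

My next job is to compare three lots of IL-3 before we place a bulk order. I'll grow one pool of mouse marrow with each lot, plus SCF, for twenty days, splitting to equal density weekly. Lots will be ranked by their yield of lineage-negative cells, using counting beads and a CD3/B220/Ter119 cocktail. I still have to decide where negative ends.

Leaving out the cocktail, as in a fluorescence-minus-one tube, would be my version of the buffer with no divalent ions. Whatever antibodies do in general would look like lineage staining. And mast cells, which build up over weeks in IL-3, are known to bind antibodies nonspecifically. Many would land just over that boundary, so I'd undercount the yield, and might penalise the lot that supports them best.

The match isn't exact. Magnesium supplies a general effect that the assay needs, whereas I want to measure mine and then reduce it. So each lot gets its own control, the full panel with lineage antibodies replaced by isotypes at matching concentration and fluorochrome. Every tube gets heparin with the Fc block to suppress binding, at a dose I'll titrate first. I'll draw each boundary above the isotype tube's dim population, and check that positives in fresh marrow remain beyond it.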